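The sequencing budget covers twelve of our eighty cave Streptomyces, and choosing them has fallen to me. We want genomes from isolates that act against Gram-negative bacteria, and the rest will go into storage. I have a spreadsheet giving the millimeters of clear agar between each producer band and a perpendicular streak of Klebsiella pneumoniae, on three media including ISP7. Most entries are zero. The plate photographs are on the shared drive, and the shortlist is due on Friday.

Sorting that column is tempting, but it only says where growth first appears. An indicator can grow against the producer and still be wiped out farther along. This paradoxical zone is known for Klebsiella against Streptomyces on ISP7, so some zeros could belong to isolates we want. I have to settle that before choosing anything.

1. I'll find the producer-free controls of matching medium and age. They must be even from end to end, and differences among replicates will set how much thinning counts.

2. I'll reread every photographed streak over its full length, beginning with the zeros. This is the step most likely to change the shortlist. Each stretch gets a label of normal, impaired or no growth, with start and end distances from the producer's edge.

3. I'll subtract start from end for each affected stretch, then add up complete and partial inhibition separately.

4. I'll flag streaks that grow better near the band than beyond it, noting whether the nearby growth is confluent or made of separate colonies that might be resistant variants.

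5. If photographs are cropped or controls are missing or uneven, I'll rerun those plates. That means swabbing a 0.5 McFarland suspension evenly in the longest streaks that fit, about 2 cm apart, marking both ends and streaking controls identically. A small loop dragged outward could fake distant inhibition.

6. I'll repeat flagged isolates with fresh inoculum, also swabbing in the opposite direction. Real inhibition should stay about the same distance from the band, while depletion follows the stroke. An extract dilution series can help confirm an inhibitory compound.

Then I can choose twelve, with the paradoxical isolates in contention. Their pattern proves neither potency nor mechanism, so it earns no automatic priority. Only isolates whose entire streaks match controls count as inactive on these media. Anything unresolved on Friday will be listed as pending.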